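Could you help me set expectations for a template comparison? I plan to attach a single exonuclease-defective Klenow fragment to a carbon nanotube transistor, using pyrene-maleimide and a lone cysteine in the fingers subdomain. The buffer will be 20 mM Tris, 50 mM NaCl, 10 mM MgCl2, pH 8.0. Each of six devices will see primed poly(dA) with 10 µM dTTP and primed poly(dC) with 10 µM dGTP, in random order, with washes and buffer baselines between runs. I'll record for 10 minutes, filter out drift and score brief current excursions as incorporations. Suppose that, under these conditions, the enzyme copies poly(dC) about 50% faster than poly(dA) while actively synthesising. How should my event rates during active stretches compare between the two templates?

I picture the enzyme tethered by its fingers, first sitting open in buffer. Primed DNA arrives, it binds, and it waits for a matching nucleotide. At 10 µM that wait is probably tens of milliseconds, after which it closes briefly, adds a base and reopens. That movement shifts charges right beside the nanotube, close enough to be sensed despite screening over roughly a nanometre. After a run of additions it releases the DNA and idles until another primer arrives. Those idle periods could distort a ten-minute average, but they drop out of a rate measured within active stretches.

My main question is whether each closure means an incorporation. The fingers can close without completing chemistry, and very short closures can escape detection. To erase a 50% difference, though, I would need about a third of the poly(dC) events to be missed selectively, or half again as many events on poly(dA) from unproductive closures. With only the correct nucleotide present, full closure should usually lead to addition, and without exonuclease activity there is no cycle of excision and replacement. Both templates also use the same attachment and electronics, so a bias that large seems unlikely.

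Is the enzyme still in the same state for its second template? During the wash it stays covalently linked to the pyrene, while its DNA dissociates on a timescale of seconds. Klenow should tolerate this mild buffer for the session, and random ordering spreads any gradual decline across both templates. One molecule also consumes a negligible share of the substrate.

I would therefore expect active-stretch event rates about 1.5 times higher on poly(dC) than on poly(dA), for illustration 24 versus 16 per second. Absolute rates will vary among devices, so the ratio should be clearest within each one, mostly as shorter open waits between excursions.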